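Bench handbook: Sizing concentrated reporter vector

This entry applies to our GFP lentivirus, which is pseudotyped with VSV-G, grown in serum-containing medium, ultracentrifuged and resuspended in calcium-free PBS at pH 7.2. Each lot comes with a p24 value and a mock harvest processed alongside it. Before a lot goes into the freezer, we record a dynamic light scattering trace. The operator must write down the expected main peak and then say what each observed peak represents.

1. Expect a main peak near 400-500 nm. Predicting single virions at 100-150 nm overlooks their tendency to cluster once purification removes serum protein.
2. Measure vector, diluent and mock at fixed attenuation and position, so that intensities and correlation curves are comparable. Filter only the buffer, because filters remove clusters.
3. Calculate R as aggregate-peak intensity divided by free-virus-peak intensity. It is not a particle count, since large objects dominate scattering.
4. Titrate serum up to 10% at several vector dilutions, counting carryover and staying below pH 7.4. This is the key test, because more serum per virion should disperse clusters and lower R.
5. Pass spare aliquots through a 0.2 µm filter, since serum's own scattering also lowers R. Dispersed vector keeps its signal, whereas clustered vector loses its large peak and perhaps half its p24.
6. Check that anti-VSV-G antibody and magnetic beads remove the large peak, which distinguishes vector from unrelated debris.

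These approximate sizes come from one laboratory, so verify them on our lots.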